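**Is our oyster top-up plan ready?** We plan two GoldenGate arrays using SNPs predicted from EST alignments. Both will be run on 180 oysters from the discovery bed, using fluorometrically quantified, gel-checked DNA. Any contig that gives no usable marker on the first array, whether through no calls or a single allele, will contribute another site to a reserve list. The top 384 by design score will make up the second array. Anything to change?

**Best answer**

Poor DNA is the usual fear with molluscs, but your checks cover that reasonably well.

I'd look instead at how the reserve list merges two kinds of negative result. A test that doesn't work says little about the prediction behind it. A test that works and contradicts the prediction casts doubt on everything else drawn from the same evidence.

Here that evidence is the alignment. No calls probably means an intron or variant under an oligo, which another site escapes. A single allele suggests erroneous reads or a rare haplotype, which may underlie the next site too. Design scores won't reveal this, so you risk buying good assays for invariant bases.

In fish EST panels, on limited evidence, monomorphism carries over strongly within a contig and failure barely does. Failed contigs yield about as well as untried ones, and roughly 1.5 times as well as monomorphic ones. I suspect oysters are similar. Fill the array from untried and failed contigs first, avoiding the old oligo sites, and put monomorphic contigs last. Check that ranking in a pilot by comparing assay success and the polymorphic fraction for each group, with binomial confidence intervals.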